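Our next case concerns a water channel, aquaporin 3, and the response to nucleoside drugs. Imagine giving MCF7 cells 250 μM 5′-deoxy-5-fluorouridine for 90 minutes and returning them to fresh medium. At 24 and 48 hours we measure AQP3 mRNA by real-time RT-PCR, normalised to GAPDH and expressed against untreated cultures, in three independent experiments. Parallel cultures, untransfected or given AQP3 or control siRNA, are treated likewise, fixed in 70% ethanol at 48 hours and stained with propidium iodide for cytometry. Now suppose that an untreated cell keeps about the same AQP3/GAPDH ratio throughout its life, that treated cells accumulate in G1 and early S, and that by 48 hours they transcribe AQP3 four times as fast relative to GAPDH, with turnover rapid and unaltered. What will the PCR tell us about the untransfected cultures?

We notice first that the two cultures differ in their cell-cycle composition, since the treated cells have gathered in G1 and early S while the untreated cells are spread around the cycle. A bulk PCR averages over all of them, so a transcript that normally peaks in G1 could appear to be induced merely because more cells were caught there. For that to happen here, the AQP3/GAPDH ratio would have to vary with phase. We know that it stays about the same throughout an untreated cell's life, so any mixture of phases gives the same ratio, and the redistribution contributes essentially nothing.

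We can therefore work directly from transcription. The steady-state amount of an mRNA is its rate of synthesis divided by its decay constant. Because turnover is unaltered, four times the relative synthesis gives four times the relative abundance, and because turnover is rapid, the message reaches that level with little lag.

At 48 hours, then, the PCR will show about four times as much AQP3 mRNA, normalised to GAPDH, in treated cultures as in untreated ones. With amplification close to doubling each cycle, this is a ΔΔCt of about −2. The 24-hour value will depend on how early transcription rises, which we have not specified. We can read the 48-hour result as a real increase in relative AQP3 expression brought about by the treatment.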